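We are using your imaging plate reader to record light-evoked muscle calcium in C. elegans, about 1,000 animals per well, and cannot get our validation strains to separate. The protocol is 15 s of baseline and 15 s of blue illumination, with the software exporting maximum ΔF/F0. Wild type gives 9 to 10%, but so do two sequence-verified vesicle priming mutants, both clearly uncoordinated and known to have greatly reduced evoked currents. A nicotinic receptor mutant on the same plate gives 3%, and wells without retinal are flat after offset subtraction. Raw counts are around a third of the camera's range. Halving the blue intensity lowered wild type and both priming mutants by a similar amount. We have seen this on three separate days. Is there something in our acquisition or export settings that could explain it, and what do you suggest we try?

The likeliest explanation is that you export only the maximum and stop too early. Priming mutants can reach a normal peak, probably because their muscle becomes more excitable, but fade sooner under sustained light, presumably as usable vesicles run out. In pooled wells this shows after roughly 20 to 25 s. Your counts and controls argue against camera saturation or a light artefact.

Keep the baseline and original intensity, extend the blue light to about 120 s and export full time courses, with temporal smoothing off. Subtract the offset, divide each ΔF trace by its own peak and plot mutant minus wild type, looking for late negative values. Use at least four wells per strain on three days, keeping the receptor mutant and no-retinal wells as controls.

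For a single score, try the mean normalised signal at 90 to 120 s, which should be lower in the priming mutants. This window is only a starting point, so adjust it on a pilot, then fix it and validate on fresh plates. Keep peak and time to peak too, since weak or delayed responses can look sustained after normalisation, and the receptor defect shows in amplitude.

If the strains still overlap, try 10, 30, 100, 300 and 1,000 ms pulses, 30 s apart, at 20 frames/s or faster, binning if needed. Average five to ten repeats and compare amplitude and initial slope at a duration giving about half the maximal wild-type response, or look for rundown at 2 to 10 Hz. Failing that, an aldicarb assay (1 mM) will check the release defect in your reporter strains independently.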